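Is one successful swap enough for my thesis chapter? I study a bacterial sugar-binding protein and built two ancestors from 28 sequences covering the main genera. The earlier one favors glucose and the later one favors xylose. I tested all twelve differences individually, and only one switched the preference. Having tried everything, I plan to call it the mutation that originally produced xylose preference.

You tested everything on a list that may itself be wrong. Sparse sampling can collapse later, independent gains into one early substitution, which will still work when engineered.

Gather all usable homologs, particularly early offshoots within each genus and close outgroups. Redo the tree, ancestors and list. If those offshoots lack your residue while separate younger clades have it, suspect convergence. Assay the updated candidates in the updated earlier ancestor. Until one has both a supported placement and an effect, write "sufficient in this background, with timing dependent on sampling."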